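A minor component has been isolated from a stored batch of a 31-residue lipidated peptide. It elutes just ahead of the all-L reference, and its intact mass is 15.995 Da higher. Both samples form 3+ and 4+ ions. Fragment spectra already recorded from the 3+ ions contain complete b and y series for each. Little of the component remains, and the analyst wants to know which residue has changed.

Use the existing 3+ spectra and locate the change from fragment masses in the usual way. Precursor charge becomes a concern when locating a D-residue, because inversion adds no mass and the answer depends on intensity differences that a lower charge may fail to show. This component is heavier by one oxygen atom, so its position is recorded in the masses themselves.

A fragment's mass is the sum of its residues plus fixed end groups. If residue k carries the oxygen, every fragment containing k gains 15.995 Da, and its m/z rises by 15.995/z for fragment charge z. The ion b(m) contains residues 1 to m, so it shifts when m ≥ k. The ion y(n) contains residues 32 − n to 31, so it shifts when n ≥ 32 − k.

Match both series within 10 ppm, allowing for the addition. The first shifted b ion gives k = m, and the first shifted y ion gives k = 32 − n. Check that they agree. Complete ladders bracket the residue on both sides, so there is no need to spend the remaining material on 4+.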